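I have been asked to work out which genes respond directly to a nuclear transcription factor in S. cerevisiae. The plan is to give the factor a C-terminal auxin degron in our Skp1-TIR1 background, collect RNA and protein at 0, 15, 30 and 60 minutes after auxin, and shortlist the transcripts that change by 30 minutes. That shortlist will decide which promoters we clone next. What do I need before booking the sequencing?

My shortlist makes sense only if the factor starts near normal and is largely gone by 30 minutes. I cannot assume either. With C-terminally tagged nuclear GFP, the fusion needs about two hours, while plain TIR1 needs about 20 minutes. If my factor behaves similarly, direct targets will look late or unresponsive.

Simply swapping receptors has a cost too. Plain TIR1 takes about 30% off that reporter without auxin, a loss the fusion avoids, so my zero sample could already be responding. The ranking is not established for native proteins, which means I need a pilot.

I will grow an untagged strain beside tagged strains with no receptor, plain TIR1 and the fusion. First I will compare factor abundance and phenotype without auxin. A difference between the first two belongs to the tag and sends me to another tag or terminus. Further loss with a receptor is leak. Then all four get 1 mM NAA in early log phase, with closely spaced early protein samples.

I will use plain TIR1 unless it disturbs the baseline too much, and otherwise the fusion if it preserves the factor and clears it in time. Sequencing waits for that result.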